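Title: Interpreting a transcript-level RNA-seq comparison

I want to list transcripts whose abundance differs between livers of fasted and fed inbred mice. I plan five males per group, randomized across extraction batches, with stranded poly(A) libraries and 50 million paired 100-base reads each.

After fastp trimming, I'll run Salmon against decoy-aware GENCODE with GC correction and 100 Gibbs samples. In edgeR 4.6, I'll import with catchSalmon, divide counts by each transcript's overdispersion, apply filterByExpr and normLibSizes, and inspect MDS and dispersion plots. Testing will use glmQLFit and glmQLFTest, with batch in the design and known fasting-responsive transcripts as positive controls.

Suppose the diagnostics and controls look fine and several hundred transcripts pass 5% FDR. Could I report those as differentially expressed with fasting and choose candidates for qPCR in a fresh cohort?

Isoforms share much of their sequence, so the main statistical concern is that uncertain read assignment could be mistaken for biological variation. Your workflow addresses this directly. The Gibbs samples let catchSalmon estimate each transcript's assignment overdispersion, and dividing the counts by it makes them suitable for edgeR's quasi-likelihood model. One hundred samples should be ample, and filtering afterward appropriately removes transcripts with little usable information.

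Poly(A) selection does more than remove ribosomal RNA, since it can disfavor short tails and enrich the 3′ ends of degraded molecules. That could distort isoform estimates if sample quality tracked feeding status. However, extraction is randomized, batch is modeled, and you are supposing clean diagnostics, so nothing stated points to such a bias. Trimming should have little adverse effect on paired 100-base reads, while genomic decoys and GC correction reduce other sources of misassignment. Unannotated isoforms can still lend reads to annotated relatives, which is an ordinary limit of reference-based quantification.

Fasting also changes liver size, RNA content and some very abundant messages. The default TMM normalization in normLibSizes handles composition shifts reasonably well unless most transcripts move in one direction, and several hundred hits do not suggest that this assumption has failed. Your results will describe relative abundance, as differential expression normally does. A significant transcript may simply follow its whole gene, but that would only undermine a claim of isoform switching, which you are not making. Likewise, using inbred males defines the population studied without invalidating the comparison.

Yes, I would go ahead as planned, report those transcripts as differentially expressed with fasting at 5% FDR in this strain and sex, and choose candidates for qPCR. I am confident that the analysis supports that reading. The remaining risks are a small expected share of false discoveries and somewhat inflated effects among the strongest hits, and measuring the selected transcripts in a fresh cohort is a suitable way to find out which of them hold up.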